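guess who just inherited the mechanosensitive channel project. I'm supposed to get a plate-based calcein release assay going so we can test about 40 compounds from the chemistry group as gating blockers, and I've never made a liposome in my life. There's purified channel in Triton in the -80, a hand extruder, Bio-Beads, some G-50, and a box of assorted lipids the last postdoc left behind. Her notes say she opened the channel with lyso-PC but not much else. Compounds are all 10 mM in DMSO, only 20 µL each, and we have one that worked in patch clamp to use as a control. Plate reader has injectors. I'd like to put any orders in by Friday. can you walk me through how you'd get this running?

I'd get lyso-PC opening and control block working first.

1. Order calcein, 18:1 lyso-PC, fresh DOPC/DOPG, 100 nm filters and black plates.
2. Dry 10 mg DOPC/DOPG (3:1) thoroughly, hydrate in 1 mL buffered 50 mM calcein (pH 7.4), and extrude 21 times.
3. Saturate with Triton, add channel to half (1:100 protein:lipid by weight), and give both halves Bio-Beads overnight.
4. Remove free dye on G-50 in iso-osmotic buffer.
5. Read 100 µL wells at 495/515 nm, inject lyso-PC (try 1 to 20 µM), then Triton for complete release. Choose a dose that spares empty liposomes.
6. Screen triplicates at 50 µM (0.5 µL each), including DMSO controls and empty liposomes to catch leakage or quenching.

Keep lipid around 25 µM, since excess soaks up greasy compounds. If the control won't block, try lipids matching the patch clamp membrane before screening, as composition can affect blockers that enter through the bilayer.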